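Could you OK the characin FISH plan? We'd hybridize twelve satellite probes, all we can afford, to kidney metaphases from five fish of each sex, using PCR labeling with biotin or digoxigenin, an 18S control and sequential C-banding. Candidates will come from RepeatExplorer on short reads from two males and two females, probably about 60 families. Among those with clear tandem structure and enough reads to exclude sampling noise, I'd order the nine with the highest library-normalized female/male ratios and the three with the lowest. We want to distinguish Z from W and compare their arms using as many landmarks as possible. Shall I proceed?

Kidney carries endogenous biotin, but hypotonic treatment and methanol-acetic acid spreading remove most cytoplasm, so I wouldn't change your labels. PCR on tandem repeats gives mixed product lengths, which generally hybridize well. The acid and barium hydroxide in C-banding extract DNA, but that costs you nothing in the usual sequence, with FISH photographed first. Library preparation can distort repeat abundance through GC bias, though similar treatment of both sexes should largely cancel that in a ratio.

The ranking step has a more consequential side effect. Besides enriching for sex-linked repeats, it discards those that Z and W carry in similar amounts. A female has the autosomal copies plus Z plus W, and a male has the autosomal copies plus two Zs. A satellite equally represented on Z and W therefore gives a ratio of one, however good a landmark it is. Your top nine will favor W amplifications, and your bottom three will favor repeats depleted from W. With only two fish per sex, some extremes may also be autosomal array polymorphisms, which read depth cannot exclude.

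You would probably tell Z from W very well, but comparing arms requires sites recognizable on both. Some biased families may retain a visible site on the other chromosome, and 18S might supply an anchor, so the plan could yield a few. Still, you risk spending everything on a heavily marked W with little to align it against. The difficulty is that ratios near one also describe purely autosomal families, so those candidates are a gamble too, and worth buying in stages.

I'd change the order before proceeding. Buy eight first: three strongly female-biased families, the most male-biased one, and four abundant, clearly tandem families near parity. Hybridize them to female spreads, where Z and W can be compared in the same cell. If any near-parity probe marks both, spend the last four on that class. If none does, return to your ranked list for those four. Then run the finished panel on all ten fish.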